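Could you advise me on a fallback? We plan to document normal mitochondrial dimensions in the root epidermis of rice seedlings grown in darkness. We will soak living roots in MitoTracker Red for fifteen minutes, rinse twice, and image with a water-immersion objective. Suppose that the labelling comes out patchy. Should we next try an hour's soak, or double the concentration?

Chlorophyll fluorescence is the familiar nuisance with red dyes in plants, but your dark-grown roots avoid it. I would look instead at what your two options share. Both put more probe into a functioning structure whose natural state you want to describe. Probes can alter their targets without any visible injury, and when all specimens are exposed, nothing reveals the alteration. In endothelial cells, for instance, an antibody meant to show where a protein is secreted actually holds it at the exit. Your dye might likewise affect what it marks, leaving you with beautifully even staining and misleading dimensions.

In Arabidopsis, MitoTracker Red can make mitochondria look larger and more elongated than genetically encoded markers do. The evidence is thin and the cause unproven, so an overestimate in rice is a suspicion to test. Your next step should be to obtain a line stably expressing a mitochondrial matrix fluorescent protein and measure it unstained.

If you still need the dye, split those seedlings into stained and mock-stained groups, matching solvent, soaking, rinsing and time under the coverslip. Measure both in the reporter channel with identical settings, and compare the averages of the seedlings' median lengths. Accept a staining protocol only if the confidence interval excludes a difference large enough to change your description.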